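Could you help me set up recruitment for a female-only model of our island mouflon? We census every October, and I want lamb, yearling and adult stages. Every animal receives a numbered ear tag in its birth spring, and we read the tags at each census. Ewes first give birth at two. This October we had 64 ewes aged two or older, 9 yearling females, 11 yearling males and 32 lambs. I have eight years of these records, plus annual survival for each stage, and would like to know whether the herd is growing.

Use ordinary lambs per adult ewe. That ratio becomes unreliable when observers judge age by appearance and record some yearlings of both sexes as ewes. Such surveys call for pooling all yearlings into the denominator and counting yearling females twice in the model. Your animals are identified by tags fitted in their birth spring, so their ages are known and your ewe count contains only adults.

1. Assign each animal to its stage in each October, using its tag number and birth year.

2. Calculate each year's ratio as R = lambs / ewes aged two or older. This October gives 32 / 64 = 0.50.

3. Calculate female lambs as 0.5 × R × A, where A is the number of adult females at the same census as those lambs. The 0.5 assumes that half the lambs are female.

4. Build the matrix in the order lamb, yearling, adult, with annual survivals SL, SY and SA. The top row is [0, 0.5 × R × SY, 0.5 × R × SA], using the following October's R. Its first entry is zero because today's lambs will only be yearlings then. Today's yearlings contribute because they will have joined the adults. The second row is [SL, 0, 0], and the third is [0, SY, SA].

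5. Check the bookkeeping against your census. Here, 0.50 × 64 returns all 32 lambs, or an expected 16 females.

6. Project the herd through the annual matrices in order. For any single matrix, a dominant eigenvalue above one means that the herd would grow in the long run if those rates persisted.

Do not add a yearling term to step 3. Your denominator holds no yearlings, so that term would create lambs that do not exist. The ratio does still depend on your finding lambs as readily as ewes.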